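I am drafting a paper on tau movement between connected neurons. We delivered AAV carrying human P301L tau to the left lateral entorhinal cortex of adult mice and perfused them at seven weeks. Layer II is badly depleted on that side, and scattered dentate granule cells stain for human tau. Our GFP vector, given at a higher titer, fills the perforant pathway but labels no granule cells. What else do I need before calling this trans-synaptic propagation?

You need to see what GFP does when the pathway is dying. With layer II depleted, a leading explanation is that degenerating terminals released vector, which transduced granule cells. Your GFP animals tested healthy axons, so their empty granule layer does not favor tau transfer, and the extra titer does not help.

1. Run a tau dose series to identify one toxic and one subtoxic dose. Calculate layer II survival as 100 × injected-side neuron count ÷ opposite-side count. Check lateral perforant terminals with zinc staining, since sprouting by other inputs can make general synaptic markers look normal.

2. Set up four groups: subtoxic tau, toxic tau, GFP alone, and GFP plus toxic tau. The last group matters most. Use one capsid, promoter and survival time throughout, and give both GFP groups the same total number of particles.

3. Stain sensitively for both proteins. If granule cells contain GFP only when the pathway degenerates, regard the spread as nonspecific and suspect released vector. If they contain tau but no GFP despite clear degeneration, tau transfer becomes more credible.

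4. Look for local production with in situ hybridization for transgene RNA, and assay vector genomes in isolated granule cells. A hippocampal homogenate will not do, because it includes entorhinal axons. Tau in cells with neither nucleic acid supports protein transfer.

5. If you later test a treatment, report pathway survival beside the cell counts. Protecting axons could lower the counts simply by reducing vector escape.

Step 4 is worth the effort because the case for vector release is indirect, and leaked GFP protein could also label cells. None of this disproves tau propagation in disease.

For the present draft, write that granule cells contained human tau after entorhinal degeneration and that the data cannot distinguish transfer of tau from transfer of vector.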